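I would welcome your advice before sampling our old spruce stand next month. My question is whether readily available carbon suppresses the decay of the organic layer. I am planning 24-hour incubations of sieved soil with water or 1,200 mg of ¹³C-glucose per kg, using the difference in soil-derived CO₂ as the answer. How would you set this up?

Expect native CO₂ to fall while gross nitrogen mineralisation rises severalfold, so CO₂ alone could mislead you. Mining of organic matter is a likelier nitrogen source than microbial self-recycling.

Include a realistic dose, triplicate everything, and equalise moisture and ¹⁵N-ammonium tracer. Extract companion jars with KCl at 0, 4 and 24 hours, checking that ammonium stays measurable. Gross mineralisation is [(M₀ − Mₜ)/t] × ln(E₀/Eₜ)/ln(M₀/Mₜ), for ammonium-N M, ¹⁵N excess E and time t.

Given opposing responses, publish each as amended minus control, and do not claim suppressed decay.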